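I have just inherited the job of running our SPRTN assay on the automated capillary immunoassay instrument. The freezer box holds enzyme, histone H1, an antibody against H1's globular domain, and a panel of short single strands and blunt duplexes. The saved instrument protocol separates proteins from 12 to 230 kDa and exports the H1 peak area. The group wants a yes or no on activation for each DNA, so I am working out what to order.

Ordinarily I would score loss of the H1 peak, but that peak can survive cleavage. Short blunt duplexes make SPRTN shave roughly 2 kDa off the C-terminus, leaving my epitope in place and the migration barely changed. The released piece is invisible to this antibody and below the separation range. I need H1 with one dye at its C-terminal tip, cleared of free dye, and a fluorescence separation that retains tiny peptides. I will use Tris-Tricine gels, keep the front, and answer yes whenever any product grows above the DNA-free and enzyme-free controls.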